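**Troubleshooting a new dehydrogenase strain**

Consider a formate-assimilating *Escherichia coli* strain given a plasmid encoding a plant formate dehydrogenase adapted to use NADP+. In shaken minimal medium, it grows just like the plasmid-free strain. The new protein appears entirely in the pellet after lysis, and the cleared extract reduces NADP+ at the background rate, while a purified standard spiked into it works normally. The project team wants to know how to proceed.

Unchanged growth sometimes conceals two opposing effects. A working enzyme supplies useful NADPH but also increases oxidative damage, especially during aerobic growth on formate. That possibility justifies comparing construct and parent, each with and without a radical scavenger, for an advantage that emerges only under protection. Reports are inconsistent, and it must be verified strain by strain.

The argument requires an enzyme that makes NADPH. Here the protein is insoluble and the extract has no added activity, although the standard shows that the assay works. There is no extra NADPH to produce either the benefit or the damage, so ordinary expression troubleshooting is the right course.

Verify the plasmid by sequencing, then lower the growth temperature and weaken induction to give the protein more opportunity to fold. If necessary, try chaperone coexpression, a solubility tag or another homolog. After each change, examine the soluble fraction on a gel and follow formate-dependent NADPH formation at 340 nm. Repeat the growth comparison once activity is clearly above background. Until then, the cultures say nothing about whether NADPH is limiting.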